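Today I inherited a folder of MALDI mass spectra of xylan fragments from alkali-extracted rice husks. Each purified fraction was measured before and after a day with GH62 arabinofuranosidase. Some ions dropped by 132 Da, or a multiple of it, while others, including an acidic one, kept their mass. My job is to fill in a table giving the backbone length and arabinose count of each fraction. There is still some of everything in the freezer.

Arabinose and xylose residues both weigh 132 Da, so my counts depend entirely on what the enzyme removes. It is tempting to enter zero for every unchanged ion. However, a single arabinose can survive GH62 if the xylose next door holds arabinose or glucuronic acid. I would then count it as backbone and get both columns wrong. Another day with more GH62 is unlikely to help, but GH51 can remove such residues.

I will set up each fraction with GH62, with GH51 and without enzyme, adding an isolated-arabinose substrate to show that both enzymes work. Dividing each mass loss by 132 gives the pentoses removed. Equal losses point to isolated arabinose, while extra loss with GH51 points to crowding. If neither enzyme changes the mass, arabinose could be absent or capped, so I will try a GH3 known to remove xylose caps. Actual positions will need tandem MS or NMR.

The evidence here is narrow, and other groups' experience is mixed. Before completing the table, I will check our two preparations on known spaced and neighbouring substitutions.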